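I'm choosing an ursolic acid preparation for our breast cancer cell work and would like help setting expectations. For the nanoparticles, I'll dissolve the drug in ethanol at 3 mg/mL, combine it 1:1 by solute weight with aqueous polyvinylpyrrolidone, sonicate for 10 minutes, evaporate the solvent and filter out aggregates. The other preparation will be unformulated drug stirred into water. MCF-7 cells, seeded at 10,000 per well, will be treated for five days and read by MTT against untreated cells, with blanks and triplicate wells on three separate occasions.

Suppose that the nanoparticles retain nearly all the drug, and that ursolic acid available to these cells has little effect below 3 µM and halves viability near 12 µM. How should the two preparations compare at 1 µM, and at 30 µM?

The nanoparticle wells receive polyvinylpyrrolidone (PVP) that the untreated wells don't, so any toxicity from the polymer over five days would be credited to the drug. The amount is tiny, though. Ursolic acid has a molecular weight of about 457, so 30 µM is roughly 14 µg/mL, and a 1:1 formulation brings about the same weight of PVP, or 0.0014%. PVP is a bland polymer that cells generally tolerate at far higher concentrations, so it won't plausibly affect this comparison.

At 1 µM, both preparations should read close to the untreated cells. Even complete delivery leaves you below the 3 µM at which effects begin, so better dispersion has nothing to reveal.

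At 30 µM, the nanoparticles should reduce viability substantially more. That dose is two and a half times the half-effect concentration, and fine, PVP-stabilized particles can readily replenish dissolved drug as cells and serum proteins take it up. Expect an MTT signal well below half of control, with the exact value depending on release and the steepness of the curve. Ursolic acid stirred into water remains mostly as coarse, poorly wetted solid, so the cells will see only part of the nominal dose. Serum may dissolve some over five days, but expect a weaker and more variable effect.

I would choose the nanoparticles, with their advantage at 30 µM reflecting better delivery of the same drug.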